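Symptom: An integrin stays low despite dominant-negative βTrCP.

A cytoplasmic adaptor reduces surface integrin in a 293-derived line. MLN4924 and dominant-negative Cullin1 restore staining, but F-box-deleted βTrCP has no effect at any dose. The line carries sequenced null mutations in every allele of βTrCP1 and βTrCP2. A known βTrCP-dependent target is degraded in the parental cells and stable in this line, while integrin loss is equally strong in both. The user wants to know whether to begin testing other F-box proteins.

Diagnosis: Yes, move on to other F-box proteins.

Failed rescue is misleading when the dominant negative is the only means of disabling βTrCP, because the construct can protect one substrate and miss another regardless of dose. That situation requires a double knockout, separate add-back of each paralog, and a comparison with a ligase-binding adaptor mutant, whose defects may extend to other partners.

These cells already lack both paralogs, and the stable control target confirms the loss of function. There is no βTrCP activity for the construct to have missed. Undiminished integrin loss therefore means that βTrCP is not required under these conditions.

Action:

1. Stop titrating the βTrCP construct. Add-back lines are also unnecessary for this decision, since the adaptor has lost no activity that they could restore.
2. Record the adaptor's effect as staining without adaptor divided by staining with it, separately for each line and treatment. Use these ratios as the reference for the search, with one meaning no activity.
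3. List the other F-box proteins expressed in these cells. Rescue by both MLN4924 and dominant-negative Cullin1 makes the SCF family the sensible place to look.
4. Disrupt the candidates with independent guides. Include a nontargeting guide, MLN4924 as a rescue control, and a surface protein that the adaptor does not affect.
5. Keep integrin expression comparable across samples, since abundance can change apparent dependence. Measure both surface and total protein, because protein saved from degradation may remain inside the cell.
6. Follow up candidates whose loss moves the ratio toward one. Verify the edits and confirm that re-expression restores downregulation.

Report a confirmed hit as required for integrin removal. A claim of direct ubiquitination needs its own biochemical evidence.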